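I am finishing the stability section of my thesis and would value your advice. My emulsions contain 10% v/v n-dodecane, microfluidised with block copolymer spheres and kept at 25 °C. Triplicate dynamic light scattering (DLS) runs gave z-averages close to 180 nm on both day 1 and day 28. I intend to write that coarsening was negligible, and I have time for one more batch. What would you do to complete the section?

Hold that sentence, because a z-average can stay level while these emulsions coarsen. First compare your two sets of polydispersities, treating a clear rise as broadening.

Use the new batch for analytical centrifugation, which separates droplets by size. Take replicate measurements immediately and every seven days, beginning with 1% v/v droplets, 2 mm cells and a stepped run from 500 to 4000 rpm. Turn creaming velocity v into diameter with d = √[18ηv/(Δρa)], where η is aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. A droplet density of 0.75 g/cm³ leaves out the shell but is adequate for trends.

Your key figure should overlay the volume-weighted cumulative distributions. Give their means and standard deviations, and flag coarse tails or second populations. Widening beyond replicate scatter shows ageing even with little movement in the mean. Add microscopy for large droplets and a squalane control to test for ripening.

Your emulsions may yet prove stable. Meanwhile, write: "The z-average did not change measurably, but it can overlook ripening, so the degree of coarsening is not established."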